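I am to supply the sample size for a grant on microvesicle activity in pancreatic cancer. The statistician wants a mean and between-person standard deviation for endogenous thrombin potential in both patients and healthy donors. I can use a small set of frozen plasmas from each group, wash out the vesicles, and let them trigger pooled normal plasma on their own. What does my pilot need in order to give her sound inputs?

Ordinarily I'd run untreated plasma and summarize whatever areas the software returns, but that would describe only the stronger samples. Most healthy-donor curves won't finish in 90 minutes, even without corn trypsin inhibitor, because the pool's tissue factor pathway inhibitor (TFPI) holds them back. My mean and spread would come from a selected few, and the sample size would inherit the bias.

So I need two changes together: a pool without corn trypsin inhibitor, drawn in tubes with little contact activation, and preincubation of that pool with inhibitory anti-human TFPI antibody. One C-terminal antibody works at 100 µg/mL for 15 minutes at 37°C. I won't add phospholipid, which would shrink the very difference we want to detect.

I'll pipette 70 µL treated plasma, 10 µL tenfold-concentrated vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Then come 10 minutes at 37°C, calcium and fluorogenic substrate, and a 90-minute read, with calibrators in matching plasma.

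The approach works for both these groups, though my own pool needs checking. After seeing my weakest curve finish and a treated, vesicle-free blank stay flat, I'll send estimates based on every sample and write the same conditions into the grant.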